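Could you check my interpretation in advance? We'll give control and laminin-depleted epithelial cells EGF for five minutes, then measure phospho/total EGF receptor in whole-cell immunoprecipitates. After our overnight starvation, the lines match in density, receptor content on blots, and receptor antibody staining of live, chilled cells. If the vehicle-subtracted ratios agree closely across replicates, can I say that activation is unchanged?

Your ratio merges receptors that EGF can reach with internal ones, and merged signals can conceal opposing changes. That is probably why an enzyme's shape change can go unseen when its fluorescence gain coincides with a loss from departing product.

For that to mislead you here, the lines would need different fractions of their receptor on the surface. This happens in myotubes without collagen Q, where a smaller surface pool of MuSK masks greater phosphorylation per exposed receptor. But antibody on live, chilled cells sees only the surface, and your staining matches, as do your totals. The fractions are equal, so a correction would amount to dividing by one.

Go ahead with phospho/total. Report the difference with its confidence interval, and if that is narrow and around zero, conclude that activation is essentially unchanged at this dose and time.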